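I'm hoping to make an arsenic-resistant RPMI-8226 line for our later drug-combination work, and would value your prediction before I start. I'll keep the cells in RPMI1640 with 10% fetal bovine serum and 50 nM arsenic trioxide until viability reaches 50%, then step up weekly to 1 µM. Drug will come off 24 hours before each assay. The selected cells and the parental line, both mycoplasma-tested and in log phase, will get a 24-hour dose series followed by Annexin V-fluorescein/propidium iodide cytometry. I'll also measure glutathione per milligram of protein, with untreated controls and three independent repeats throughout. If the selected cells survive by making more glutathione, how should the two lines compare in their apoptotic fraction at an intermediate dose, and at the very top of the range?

Let's draw apoptotic fraction against arsenic dose. Glutathione binds trivalent arsenic, supports its export and buffers oxidative damage. With more of it, we need more drug to trigger death, so the curve moves right, but the protection is finite.

Could weeks of culture alone produce that shift? Drift would have to rival the effect of selection up to 1 µM, which is unlikely in this long-established line. Carrying untreated parental cells alongside would cover it.

We should also consider that 50 nM may be too mild to bring viability down to 50%. If the cells keep growing, we can simply begin stepping up, which changes the schedule but not the prediction.

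At an intermediate dose, we therefore expect a clearly smaller apoptotic fraction in the selected line, alongside more glutathione per milligram of protein. At the very top, provided the dose overwhelms that extra capacity, both lines should approach similarly high death and the gap should narrow. That may take tens of micromolar at 24 hours, as a rough estimate, and a lower ceiling would leave a gap. We should count all Annexin-positive cells, including the propidium iodide-positive ones, so that progression to late death does not look like protection.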